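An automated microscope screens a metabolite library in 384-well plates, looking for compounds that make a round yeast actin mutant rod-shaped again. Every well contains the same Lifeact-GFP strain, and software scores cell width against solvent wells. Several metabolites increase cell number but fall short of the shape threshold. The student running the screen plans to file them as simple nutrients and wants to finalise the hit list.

Question 1: Why might that filing be premature, although every well shares the same strain?

Answer: Lifeact can partly correct an actin mutant's shape. Solvent wells may therefore already be partly rescued, leaving an active compound too little room to reach the threshold. Sharing the reporter does not cancel this effect. Support comes from just one mutant, so it needs checking here.

Question 2: Which follow-up plate matters most?

Answer: Plate mutant and wild type, tagged and untagged, with and without each candidate. Measure septum width using calcofluor throughout. For each independent culture, calculate solvent width minus treated width, then subtract tagged rescue from untagged rescue and report a confidence interval across cultures. If the tag alters baseline or response, choose hits using untagged cells.

Question 3: How could the student test the nutrient label?

Answer: She should delete an enzyme that degrades the candidate and measure growth over twofold dilutions. Needing more suggests that breakdown products help, stronger rescue suggests the intact compound, and no change is ambiguous. Imaging untagged double mutants, treated and untreated, may also reveal a shape effect that breakdown had concealed.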